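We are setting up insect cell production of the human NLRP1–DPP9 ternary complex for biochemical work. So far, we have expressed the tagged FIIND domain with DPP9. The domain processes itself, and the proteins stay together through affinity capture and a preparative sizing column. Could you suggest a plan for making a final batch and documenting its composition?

Add a construct that makes free UPA before you scale up. The complex needs both a complete FIIND and an extra UPA, and self-processed FIIND is too stable to give up enough. FIIND alone copurifies convincingly with DPP9, but binds with only micromolar affinity and dissociates on dilution during SEC–MALS.

1. Coinfect with DPP9, cleavable GST–FIIND (1064–1376), and SUMO–UPA. Place residue 1213 immediately after SUMO, so that cellular processing leaves the native N-terminus. Choose M1184V FIIND to reduce oligomer formation.
2. Isolate the material through GST, cleave the tag, and collect gel filtration fractions clear of the void and oligomers.
3. Measure by SEC–MALS at 0.5–1 mg/ml, analyzing the halves of the expected double peak individually.
4. Look for 250–265 kDa in front, which fits a DPP9 dimer with one FIIND and one UPA. A value of 190–200 kDa indicates the unloaded dimer.

Other groups have had mixed outcomes, so test a batch without SUMO–UPA to establish that the heavier species depends on it. Because the peaks overlap, the subunit ratio remains an estimate.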